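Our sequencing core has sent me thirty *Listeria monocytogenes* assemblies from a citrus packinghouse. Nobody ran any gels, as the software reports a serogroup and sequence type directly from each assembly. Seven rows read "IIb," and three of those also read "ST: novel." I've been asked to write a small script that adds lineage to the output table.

A lookup from serogroup to lineage would be easy, but what is the software detecting? It searches for the Doumith PCR markers, so it inherits that assay's blind spot. Some lineage III genomes contain ORF2819 and come out as IIb however good the assembly is. In a fruit facility, lineage III could be a sizable part of the collection, and my lookup would silently move any such genomes into lineage I.

The script should start from the MLST profile instead. Established types keep their known lineage. A new type matching a member of an established clonal complex at six loci normally inherits that complex's lineage. Everything else gets flagged as unconfirmed.

For flagged genomes, I'll compute core-genome MLST allele differences against a panel covering all four lineages and draw a neighbor-joining tree. Only clear clustering earns an assignment. Where it contradicts the serogroup, the tree wins, and I'll retain the marker pattern without deriving a serotype.

Most IIb isolates are lineage I, and evidence on the exceptions is sparse. Comparing my two columns will show whether we have any.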